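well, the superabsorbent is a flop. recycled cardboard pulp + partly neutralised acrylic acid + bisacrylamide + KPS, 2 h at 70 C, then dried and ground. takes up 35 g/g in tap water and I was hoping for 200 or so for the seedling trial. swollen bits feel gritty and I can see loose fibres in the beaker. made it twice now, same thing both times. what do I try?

My best bet is too much crosslinking, with poorly dispersed pulp adding dead weight. Gritty particles suggest a tight network, and loose fibres mean some pulp never got bound in.

First test your existing powder in deionised water: 0.2 g in 500 mL for two hours, then drain on fine mesh for ten minutes. If it jumps to 200 g/g or more, hard water is a large part of the problem. If it stays below about 100, work through these:

1. Cut the bisacrylamide. Try 0.05, 0.1 and 0.2% of the acrylic acid mass, and keep the lowest level that gives a soft gel without turning slimy.

2. Use less pulp and open it up. Treat it with 2 to 5% NaOH at 80 °C for an hour, rinse, then wash with dilute acid and water. The acid removes calcium carbonate filler, whose calcium also crosslinks polyacrylate. Blend it and use it wet, at 5 to 10% dry fibre on monomer mass.

3. Check neutralisation and drying. Aim for 70% neutralisation, adding the base over ice, and dry thin pieces at 60 °C, since high heat can add crosslinks.

Run the three crosslinker levels together, plus a pulp-free control at 0.1%. Use about 20 to 25% monomer in water and 0.5 to 1% KPS on monomer, purge with nitrogen, and stir until thickening so the fibres stay suspended. Your time and temperature are fine, but keep batches small because they heat themselves. Wash the chopped gel in aqueous ethanol before drying, as residual acrylic acid harms seedlings.

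If only the control swells well, the pulp is responsible, so reduce it further or substitute carboxymethyl cellulose. If the control is poor too, recheck the neutralisation and crosslinker calculations.

Even commercial gels often manage only 150 to 250 g/g in tap water, so test one alongside. Anything around 150 is worth taking into the trial, and neutralising with KOH will spare the seedlings the sodium.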